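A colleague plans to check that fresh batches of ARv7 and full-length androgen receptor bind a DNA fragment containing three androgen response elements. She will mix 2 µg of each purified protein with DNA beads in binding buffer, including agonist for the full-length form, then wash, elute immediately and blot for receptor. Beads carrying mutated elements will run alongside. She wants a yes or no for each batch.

This much ARv7 would deserve attention in an experiment that captures coactivators from nuclear extract. There, about four times its best input lowers coactivator recovery, even after unbound receptor has been removed, and a good recruiter can look poor. Such experiments call for titrating each isoform against a known coactivator.

Her beads, however, go straight from receptor binding to washing and elution. They never meet extract, and the only protein being measured is the receptor itself. The decline concerns recovered coactivator, so it gives no reason to reduce her input or to use different amounts of the two proteins. Generous, equal loading suits a yes-or-no binding check because it makes bound receptor easy to see.

The mutated elements provide the relevant control, showing how much protein sticks to beads or DNA without recognizing the intended sites. She should wash all samples alike and run each beside its control.

The plan can go ahead with 2 µg of each protein, passing any batch that binds clearly better to the intact elements.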